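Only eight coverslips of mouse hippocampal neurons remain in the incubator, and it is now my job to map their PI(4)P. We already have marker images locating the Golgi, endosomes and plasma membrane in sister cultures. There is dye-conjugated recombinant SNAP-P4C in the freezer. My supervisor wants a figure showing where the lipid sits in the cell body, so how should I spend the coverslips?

Most people would start with four in digitonin for Golgi and four in saponin for surface. That solves an antibody problem while costing me the complete picture, because SNAP-P4C labels both sites and endosomes in one cell.

My single procedure starts with prewarmed 4% paraformaldehyde plus 0.2% glutaraldehyde for 20 minutes. After quenching, I stain for an hour on ice (500 nM probe, 0.5% saponin, 5% BSA), wash cold and post-fix. The evidence is largely qualitative and from HeLa cells, so the coverslips I save will test each pool with PI4-kinase inhibitors.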